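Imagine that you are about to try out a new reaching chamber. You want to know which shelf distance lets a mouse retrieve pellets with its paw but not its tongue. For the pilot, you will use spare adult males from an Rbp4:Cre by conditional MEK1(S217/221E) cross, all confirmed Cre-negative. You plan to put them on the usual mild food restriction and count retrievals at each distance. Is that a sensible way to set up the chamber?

A hasty verdict would reject this diet because of the cross written on the cage card, and it would confuse these mice with their siblings. The worry concerns animals that inherit both the driver and the transgene. In those, Rbp4:Cre activates MEK1 in liver as well as cortex, and the liver is enlarged. They can sicken and die on ordinary restriction, though we have only informal observations and no settled explanation. You would give them and their controls a 2-4 hour fast before a daily 5-minute session, knowing that they learn on it but not whether it improves survival.

Now look at the genotypes in your pilot. There is no Cre, so the transgene, wherever it was inherited, stays silent. You are also only positioning a shelf, so there is no mutant group whose feeding you must match.

Take baseline weights, check weight and condition daily, and observe your normal limits. Then run the pilot on the usual restriction, just as you planned.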